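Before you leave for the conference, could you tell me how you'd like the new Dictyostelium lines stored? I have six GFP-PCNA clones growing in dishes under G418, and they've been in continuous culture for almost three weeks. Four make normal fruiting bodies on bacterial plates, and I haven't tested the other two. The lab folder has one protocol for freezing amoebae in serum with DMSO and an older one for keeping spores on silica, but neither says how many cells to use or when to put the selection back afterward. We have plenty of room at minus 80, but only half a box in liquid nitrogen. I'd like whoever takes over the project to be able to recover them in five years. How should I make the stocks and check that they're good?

Freeze all six now as amoebae in serum with DMSO, with master stocks in liquid nitrogen and working stocks at minus 80. Don't wait for the last two development tests, because lines drift in continuous culture. Three masters per clone will take only 18 nitrogen slots.

- Harvest healthy, subconfluent dishes, expanding first if needed. Check for nuclear GFP, then spin at 500 g for about four minutes.
- Resuspend at roughly 5 to 10 million cells per mL in cold serum with 10% DMSO, without G418. Make six 1 mL vials per clone.
- Cool overnight at minus 80 in a controlled-rate container, then move three vials per clone to nitrogen.

After a week, test one nitrogen vial per clone, keeping the dishes going until it passes.

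- Thaw quickly, without letting the cells get warm, and dilute into 10 mL HL5 at 22°C. Let them attach for 30 to 60 minutes, then change the medium to remove the DMSO.
- Restore G418 after 24 hours at your current concentration, usually 10 µg/mL. Wait 48 hours if recovery is slow.
- Look for steady growth within a few days, no contamination, nuclear GFP comparable to the original culture, and normal fruiting bodies on bacteria.

Plate the two untested clones now alongside the parent. If either develops abnormally, flag it and use the others for experiments.

For clones that fruit, I'd also make silica stocks as insurance against freezer failure. Suspend spores from a well-fruited plate in about 0.5 mL cold, sterile 5% nonfat milk, add to chilled, baked silica without indicator, and store desiccated at 4°C. Check that a few grains give growth on a bacterial lawn.

Freeze the parent strain too, and leave your successor a sheet with the construct, G418 dose, time in culture, box positions and thawing instructions.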